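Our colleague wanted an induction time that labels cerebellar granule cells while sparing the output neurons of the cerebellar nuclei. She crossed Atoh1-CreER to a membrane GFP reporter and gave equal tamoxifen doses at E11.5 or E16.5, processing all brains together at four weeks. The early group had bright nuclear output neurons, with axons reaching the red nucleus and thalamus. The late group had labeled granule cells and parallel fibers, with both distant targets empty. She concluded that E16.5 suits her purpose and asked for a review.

Accept her conclusion and finish the routine quantification with the animals she has.

An empty target is poor evidence when nobody has shown that the reporter works in the neurons supplying it. A driver may capture those neurons while the reporter leaves them invisible, producing false selectivity in every animal. This happens in the olfactory bulb, where TRE-tdTomato-sypGFP barely reveals main bulb mitral axons. The remedy is to test the reporter where the missing cells should be plentiful and to repeat the induction with a reporter at another locus.

Her early group already settles that concern. The same reporter fills cerebellar output neurons all the way to both targets, at the same collection age and with the same processing. Their absence after late induction can therefore be attributed to timing. It also fits the known order of development, in which these output neurons arise before granule cells. A second reporter cross would take months and add little.

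She should complete the work as follows.

1. Sample matched levels through the cerebellar cortex, cerebellar nuclei, red nucleus and thalamus, using the same imaging settings for both groups.
2. Count labeled cell bodies where they can be resolved. Report cortical density as labeled cells divided by layer length, and composition as each type's count divided by all labeled cells. Note any areas too crowded to count.
3. Score the superior cerebellar peduncle and both targets for axons, distinguishing incoming fibers from the processes of any local labeled cells.
4. Summarize the results by mouse, and show early and late sections together so that readers can see the output pathway when it is tagged.

She can then write that, at this dose, E16.5 induction labels granule cells without detectable labeling of the cerebellar projections to the red nucleus or thalamus.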